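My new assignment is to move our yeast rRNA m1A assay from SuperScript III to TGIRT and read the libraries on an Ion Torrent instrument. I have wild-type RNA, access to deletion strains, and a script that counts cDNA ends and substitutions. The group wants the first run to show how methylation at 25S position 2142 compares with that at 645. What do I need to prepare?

Simply dividing one score by the other would assume that both sites are equally visible. With SuperScript III they are not: these two carry equal methylation, but 2142 gives far less signal. How widely that extends to other enzymes is unsettled, so I cannot count the switch as a fix.

I will have the script return (stops + mismatches)/(stops + all read-through reads). My starting interpretation will be that at least roughly this fraction of molecules is methylated.

The comparison needs more than the run. I need purified 25S from two strains, each lacking one of the two methyltransferases, because a nucleoside digest can be assigned to a position only when a single m1A site remains. Each preparation will supply both a TGIRT library and a digest for liquid chromatography–mass spectrometry with an isotope-labelled standard. If the between-site signal ratio departs from the measured occupancy ratio beyond error, our new setup also detects unequally.

I will request both strains now and report the first run as signal strengths only.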